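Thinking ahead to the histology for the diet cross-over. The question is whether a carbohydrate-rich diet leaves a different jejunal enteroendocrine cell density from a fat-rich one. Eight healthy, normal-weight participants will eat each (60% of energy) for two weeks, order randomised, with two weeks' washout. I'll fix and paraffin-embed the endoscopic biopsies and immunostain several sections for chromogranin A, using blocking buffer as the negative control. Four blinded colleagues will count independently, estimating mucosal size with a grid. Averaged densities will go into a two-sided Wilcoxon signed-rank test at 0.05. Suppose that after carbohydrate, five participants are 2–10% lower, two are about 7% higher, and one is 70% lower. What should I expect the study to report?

I'll picture an enteroendocrine cell in this jejunum. It is born in a crypt and moves into an epithelium that renews in several days, although some endocrine cells linger longer. Two weeks gives much of its population time to form under the current diet, and the second biopsy comes four weeks after the first diet ended. At each meal it senses nutrients and releases some granules. Could it empty enough to vanish from my count? It would have to lose most of its chromogranin A, whereas ordinary secretion leaves a large store, and it rests during the pre-endoscopy fast. Once the forceps take it, a few minutes' wait before fixation won't change its identity. I expect it to remain countable.

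Then I wonder whether the participant who is 70% lower could create a difference alone. That person pulls the mean change to roughly 11% lower, but the signed-rank test gives them only rank eight, exactly as it would if their fall were barely the largest. With eight pairs, two-sided significance requires the ranks in the minority direction to total three or less. My two increases would therefore have to be the two smallest changes. At about 7%, they exceed at least the 2% decrease and probably others. Assuming broadly similar baseline densities, their ranks total at least five, giving p of about 0.08, and more likely seven to eleven, giving roughly 0.15 to 0.4. The outlier cannot carry the test.

So I expect the study to report no statistically significant difference in chromogranin A-positive cell density between the diets, with a median roughly 5% lower after carbohydrate. I'd show all eight pairs, recheck the orientation and staining of the unusual participant's sections while keeping them in the analysis, and explain that this result leaves a modest effect or an individual strong response possible.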